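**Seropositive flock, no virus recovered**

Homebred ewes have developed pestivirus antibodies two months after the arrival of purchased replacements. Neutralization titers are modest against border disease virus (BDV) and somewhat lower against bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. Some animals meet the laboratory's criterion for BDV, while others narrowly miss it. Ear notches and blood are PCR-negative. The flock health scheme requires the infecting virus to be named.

**Possible cause:** The panel represents CSFV by genotype 1 alone. Antibodies to a CSFV-related ovine pestivirus can react weakly with that genotype but strongly with genotype 2, leaving BDV a false winner. Repeating the test or adding more genotype 1 strains will not correct this.

**Remedy:** Add genotype 2, preferably both Catalonia01 and Diepholz, and retain it for routine first-round testing. Run these simultaneously with Alfort/187, BVDV-1, BVDV-2, two BDV strains (one local) and the ovine virus where obtainable. Reach every endpoint. Using each species' highest titer per serum, divide the leader by the runner-up, and accept ratios of at least four that agree across animals.

**Reporting:** Enter probable BDV only when it also outranks genotype 2. When genotype 2 leads BDV and BVDV by fourfold or more, record a suspected CSFV-related pestivirus and refer it to the veterinary authority, because serology cannot exclude CSFV.

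**Verification:** This pattern has little validation, and old or mixed infections may differ. Sequence viral RNA from any subsequent fetuses or weak lambs.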